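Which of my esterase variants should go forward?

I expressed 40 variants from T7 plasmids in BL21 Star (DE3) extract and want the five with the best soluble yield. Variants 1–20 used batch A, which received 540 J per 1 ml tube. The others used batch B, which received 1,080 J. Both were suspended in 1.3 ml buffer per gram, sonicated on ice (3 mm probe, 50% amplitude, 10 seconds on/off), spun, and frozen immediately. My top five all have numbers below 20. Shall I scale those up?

Batch B received 1,080 J/ml, twice the optimum for your setup, and supplied none of your winners. Your ranking may reflect the extracts as much as the variants.

Freezing BL21 Star extract immediately works well near 540 J/ml. At double that dose it loses activity, and a warm incubation called run-off becomes useful, even for T7 expression.

For cells lysed that hard, add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C. Incubate the supernatant for an hour at 37°C, spin again, and flash-freeze the new supernatant. This is normally done before freezing, so test it on some thawed B first, expressing one variant in treated and untreated portions in triplicate. A treated-to-untreated yield ratio reliably above one means it helped.

The amount recovered is uncertain, so don't assume treated B equals A. Rerun all 40 variants in a single pooled extract, preferably made at 540 J/ml and frozen directly, and then choose your five. Avoid correcting the old numbers with a GFP control, since proteins can respond differently to the same extract.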